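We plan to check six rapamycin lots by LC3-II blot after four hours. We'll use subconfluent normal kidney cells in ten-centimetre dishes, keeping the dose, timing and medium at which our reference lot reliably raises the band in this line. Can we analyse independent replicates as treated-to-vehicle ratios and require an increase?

Yes, though reading activity from a standing quantity always invites a question about removal. Sister astrocyte pairs in mouse cortex, for example, outlast the period of division, probably because some never separate. With LC3, the danger is that an active mTOR inhibitor can speed clearance enough to weaken the band in high-flux cells, so that a good lot fails.

That requires clearance to gain more than formation. Your reference raises the band under these very conditions, so the direction is already settled. Run each lot beside vehicle and reference, normalise LC3-II to actin, and calculate ratios within each run. Take limits from at least three independent reference runs, and pass lots whose increase lies within them.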